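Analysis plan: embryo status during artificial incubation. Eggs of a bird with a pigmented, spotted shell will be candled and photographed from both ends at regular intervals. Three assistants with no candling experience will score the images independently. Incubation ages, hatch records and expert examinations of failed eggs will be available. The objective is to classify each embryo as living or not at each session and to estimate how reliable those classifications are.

The primary criterion will be the air-cell boundary at the blunt end, which loses definition as dead contents break down. Assistants will record ALIVE for a sharp, smooth boundary, NOT ALIVE for a blurred boundary or vague cavity, and UNREADABLE for a poor image. Vessels will not be required, because shell markings can conceal them and bias calls toward death.

Eggs that hatched will establish the age at which the boundary becomes dependable, and earlier blurring will count as inconclusive. In doubtful cases, a distinctly edged or uniformly dark pointed-end shadow will support life. Earlier images of a growing, well-defined shadow will distinguish dead embryos from infertile eggs.

Support for this criterion is narrow, and it is unvalidated as a standalone rule. We will therefore run a blind pilot, excluding the age-matched images supplied as references. For each assistant, we will report the fractions of living and dead embryos correctly called, since overall accuracy can hide missed deaths. Kappa will measure agreement. Logistic regression against true status will compare features, accounting for assistant and repeated images of each egg. Disposal will require expert recandling.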